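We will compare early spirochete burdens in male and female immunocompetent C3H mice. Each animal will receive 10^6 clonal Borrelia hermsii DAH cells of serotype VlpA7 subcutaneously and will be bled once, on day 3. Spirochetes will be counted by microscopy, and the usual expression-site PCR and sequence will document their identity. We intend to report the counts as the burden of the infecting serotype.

Counts will be attributed to VlpA7 as proposed. That attribution becomes unsafe when a population contains a substantial share of cells expressing another vmp gene. Such switching occurs without antibody, and by day 10 most blood cultures from SCID mice given this dose are detectable mixtures. Our samples, however, come from immunocompetent animals on day 3, when routine typing of this strain shows only the founder. Any variants too rare for that typing are immaterial to a comparison of overall burden.

Each mouse will contribute one value, expressed as spirochetes per milliliter of blood and counted by a reader unaware of its sex. We will compare log-transformed densities using Welch's t test and report the ratio of geometric means with its 95 percent confidence interval. Samples below the counting limit will be identified in the report and examined in a sensitivity analysis.

The scheduled PCR and sequence are sufficient documentation of identity. We will proceed with the single bleed and analyze the counts as founder burden, with no additional sampling or amplicon cloning.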